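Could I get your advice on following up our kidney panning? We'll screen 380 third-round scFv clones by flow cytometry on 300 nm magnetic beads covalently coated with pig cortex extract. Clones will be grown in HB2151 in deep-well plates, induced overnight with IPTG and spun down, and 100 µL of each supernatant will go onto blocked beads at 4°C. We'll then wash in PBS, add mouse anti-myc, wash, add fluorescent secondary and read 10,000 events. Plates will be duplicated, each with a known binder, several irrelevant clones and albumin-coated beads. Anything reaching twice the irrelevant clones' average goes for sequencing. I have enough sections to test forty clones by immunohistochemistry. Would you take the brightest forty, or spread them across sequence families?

Brightness will probably be a poor guide to which clones stain tissue well. With unnormalised supernatants and a mixed extract, it reflects scFv yield, tendency to dimerise and antigen abundance as much as affinity. After three rounds, the brightest forty could easily be repeats of a few well-expressed clones against plentiful proteins.

The same issue affects what reaches sequencing. A 300 nm bead has room for only some thousands of protein molecules, so an antigen making up a ten-thousandth of the extract would average about one copy per bead or fewer. Even an excellent binder to it would be invisible on an ordinary cytometer, and collecting more events would not lift it to twice background. I can't tell how many such clones survived your panning, but those against small structures such as glomeruli could be lost this way. Your known binder would not warn you unless its target is similarly scarce.

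Other problems look better covered. Albumin beads should expose generally sticky clones, duplicates should catch erratic wells, and the known binder should reveal trouble detecting such small beads. Washing may lose fast-dissociating scFvs, but those would probably wash off sections too.

I would spread the sections across families, and also sequence about fifty clones that miss the cutoff. Group everything by heavy-chain CDR3, then give roughly thirty places to bead-positive families, taking the cleanest reproducible member of each before any second member. Give the other ten to intact, recurring families that were negative on both kinds of bead. If those stain kidney specifically, your bead negatives are worth revisiting, so keep the plates.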